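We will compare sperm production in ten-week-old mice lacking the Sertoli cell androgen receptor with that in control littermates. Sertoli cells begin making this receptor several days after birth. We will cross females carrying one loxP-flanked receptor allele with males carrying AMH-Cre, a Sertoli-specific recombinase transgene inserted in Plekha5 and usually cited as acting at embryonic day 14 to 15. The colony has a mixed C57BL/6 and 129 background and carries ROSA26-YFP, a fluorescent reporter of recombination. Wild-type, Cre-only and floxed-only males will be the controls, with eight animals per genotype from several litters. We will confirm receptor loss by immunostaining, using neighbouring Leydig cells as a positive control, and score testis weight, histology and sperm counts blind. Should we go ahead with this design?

A difference in testis weight, histology or sperm count at ten weeks can be attributed to the Sertoli cell receptor provided that the receptor is gone from those cells and nothing else about the genotype explains the result. The least examined part of that is the Cre line, starting with its quoted timing.

Embryonic day 14 to 15 may be only approximate, but Sertoli cells do not make the receptor until several days after birth. Recombination a few days earlier or later would still remove the gene before it is needed, and the deletion passes to every daughter cell. Incomplete deletion would matter more, and YFP alone could not exclude it, because different loxP sites recombine with different efficiency. Your immunostaining tests the receptor itself, with Leydig cells showing both that the stain works and that they have been spared.

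The insertion in Plekha5, or Cre itself, could affect the testis independently. However, your Cre-only males carry the same insertion at the same dose, so such an effect would show up there. Likewise, the floxed-only males would reveal any weakening of the receptor allele by its loxP sites. The cross also works, since the receptor gene is X-linked. Sons receive the floxed or normal allele from their mother, and a hemizygous father supplies Cre to half of them, giving all four genotypes as littermates. Because the floxed allele and Cre come from different parents, there is no opportunity for deletion in a parental germline.

The mixed background will add scatter, but littermates from several litters spread most of it across genotypes. Eight per group can detect a difference of about one and a half standard deviations, and losing this receptor causes meiotic arrest, much smaller testes and almost no sperm, an effect far larger than that.

I am confident that the design can answer your question, as the controls already cover the plausible alternative explanations. Go ahead as planned.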